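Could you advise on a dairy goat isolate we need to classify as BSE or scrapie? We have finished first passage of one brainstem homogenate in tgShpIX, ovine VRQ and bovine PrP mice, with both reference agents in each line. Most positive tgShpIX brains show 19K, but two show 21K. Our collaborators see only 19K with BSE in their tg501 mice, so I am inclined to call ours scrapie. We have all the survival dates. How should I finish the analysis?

Base the call on relative transmission efficiency across your three lines, together with individual blots. Genuine goat BSE can give a 21K minority in tgShpIX. Uniform 19K in tg501 does not predict your line, despite their identical PrP.

For each line, omit negatives lost before day 100 and multiply the fraction positive by a survival score. Score the positives' mean survival as 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 thereafter. Flag the isolate as BSE-like if VRQ falls below both other lines.

Next, tally 19K, 21K and mixed brains in each line. Scrapie can also produce 19K, so examine glycosylation in the bovine PrP mice, where BSE is mostly diglycosylated and scrapie-derived 19K much less so.

Exclude BSE only if profile and blots both indicate scrapie. Conflicting findings or poor transmission throughout are inconclusive. The supporting evidence is slim and low titre can mislead, so check that your own BSE reference shows the VRQ dip.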